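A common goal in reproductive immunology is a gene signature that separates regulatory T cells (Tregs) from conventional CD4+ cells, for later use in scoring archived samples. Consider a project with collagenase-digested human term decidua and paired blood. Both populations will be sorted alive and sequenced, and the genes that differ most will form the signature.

The signature depends on the sort. Collect decidual Tregs as CD25-high CD26-low, because some express CD127 and escape the usual gate. Reserve CD25/CD127 gating for blood. Collect conventional decidual cells as CD25-low/intermediate, leaving a gap below the Tregs. Include PD-1-high cells, since those lacking FOXP3 are probably effectors, and omitting them can put shared activation genes into the signature. Evidence is limited and laboratories disagree, so first stain spare cells for FOXP3 and Helios, and compare how purely and completely each Treg gate captures the double-positive population.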